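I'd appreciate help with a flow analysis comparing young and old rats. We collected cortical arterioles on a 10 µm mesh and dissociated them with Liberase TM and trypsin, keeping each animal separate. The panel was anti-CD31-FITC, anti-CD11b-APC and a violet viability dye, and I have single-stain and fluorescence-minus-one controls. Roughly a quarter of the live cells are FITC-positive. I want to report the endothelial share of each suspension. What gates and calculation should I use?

Count the FITC-positive, CD11b-negative cells as endothelium, as you intended. Your FITC signal comes from an antibody to CD31, which is the appropriate marker for this preparation.

Mistaken identity becomes a concern in these rat digests when the stain is Griffonia simplicifolia lectin. Despite its endothelial use in mouse brain, it can bind the smooth muscle, often over half the suspension, and leave endothelium unlabeled. Labs disagree about that pattern, so check it against CD31 if you ever adopt the lectin. Your panel contains none, and you can proceed normally.

1. Calculate compensation from the single-stain controls and apply it to the matching samples.
2. Gate cells on forward and side scatter, removing debris without cutting off small intact cells.
3. Select singlets using forward scatter area against height, since vessel digests can contain cells that are still attached to each other.
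4. Keep the cells that exclude the viability dye. These live singlets are your denominator.
5. Plot CD31 against CD11b, and place the boundaries using your fluorescence-minus-one controls. Inspect the background at both ages, because older brain tissue tends to be more autofluorescent.
6. Take the CD31-positive, CD11b-negative gate. This leaves out microglia and perivascular macrophages.
7. For each rat, calculate the endothelial percentage as 100 times the events in that gate divided by all live singlets.
8. Compare the age groups using one value per animal, and show the individual values alongside the group summary.

Label the result "CD31-positive, CD11b-negative endothelial cells (% of live single cells)." Give the digestion conditions and viability for both groups, since the figure describes the cells you recovered and may differ from their proportions in an intact vessel. A value near a quarter is plausible for an arteriole digest, and your existing files are enough to finish the analysis.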